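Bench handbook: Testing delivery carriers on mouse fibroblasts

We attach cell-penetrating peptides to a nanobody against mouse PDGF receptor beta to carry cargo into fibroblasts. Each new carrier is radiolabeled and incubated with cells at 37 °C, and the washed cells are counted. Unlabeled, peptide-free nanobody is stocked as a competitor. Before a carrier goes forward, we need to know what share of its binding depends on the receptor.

1. Plate wild-type and receptor-knockout fibroblasts, each with and without excess competitor. The blocked knockout wells are essential, because plain nanobody can also displace receptor-independent binding, which ordinary subtraction would credit to the receptor.
2. Match cell amount, concentrations, time and temperature so that the drops are comparable. Express counts as percent of added activity, using a cold acid wash to separate surface from internalized label.
3. Include labeled, unmodified nanobody to check the reagents. It should block almost fully and barely bind the knockout.
4. Calculate specific binding as (total − blocked) on wild type minus (total − blocked) on knockout. Divide by the wild-type total for the specific share, and propagate all four errors.
5. Compare the blocked values, since this correction rests on limited evidence. If wild type stays higher, competition may be incomplete or backgrounds may differ. Titrate competitor on both lines and call the estimate approximate.
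6. Repeat for every peptide and stereoisomer, because each can stick to cells differently.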